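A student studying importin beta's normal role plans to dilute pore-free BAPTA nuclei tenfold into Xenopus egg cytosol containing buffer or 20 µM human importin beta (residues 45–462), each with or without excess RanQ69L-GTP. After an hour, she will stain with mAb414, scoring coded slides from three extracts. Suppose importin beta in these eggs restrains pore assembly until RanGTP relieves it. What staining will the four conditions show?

BAPTA nuclei have closed membranes but no pores. Dilution into fresh cytosol relieves the block and allows pores to assemble, which mAb414 reveals as a punctate rim of FG nucleoporins. If importin beta restrains this step, adding more should hold back assembly, and RanGTP should relieve the inhibition by binding importin beta and releasing its partners.

Could the human protein inhibit simply because it is foreign to frog extract? It would have to bind frog nucleoporins while failing to respond to Ran. Importin beta and Ran are highly conserved among vertebrates, so species differences are unlikely to do that. The truncation, however, does exactly that. Residues 45–462 lack the extreme N terminus needed for RanGTP binding but retain nucleoporin binding. At 20 µM, roughly several times the endogenous importin beta concentration, the fragment should occupy nucleoporins and act as a dominant inhibitor. Excess RanQ69L-GTP can release partners from the egg's own importin beta, but it cannot dislodge the fragment.

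Failure of rescue is therefore expected even though the hypothesis is true, and it would not count against regulation by Ran. Coded slides and three extracts will make the pattern convincing without changing that limitation. To test reversal, she should use full-length importin beta, preferably untagged, with and without RanQ69L-GTP, keeping the fragment as a Ran-insensitive control.

**Buffer alone will give bright, punctate nuclear rims. Buffer plus RanQ69L-GTP will also give bright rims, possibly somewhat stronger. The fragment alone will give little or no rim staining, and the fragment plus RanQ69L-GTP will likewise give little or none, with no rescue.**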